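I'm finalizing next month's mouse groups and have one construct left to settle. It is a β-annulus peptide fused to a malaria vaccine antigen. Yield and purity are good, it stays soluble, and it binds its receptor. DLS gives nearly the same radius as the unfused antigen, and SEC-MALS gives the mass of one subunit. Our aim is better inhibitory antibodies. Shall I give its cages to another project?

Keep the cages. Both instruments examine dilute solutions, and their agreement does not rule out a large gain in immunogenicity. Immunize with the monomeric fraction beside unfused antigen of identical boundaries, using equal doses and the same adjuvant, and compare inhibition and titers. Beforehand, you could look for slightly slower release from immobilized receptor across about six SPR runs, and for longer lymph node retention over at least three days. Those clues rest on little evidence, so run the group even if neither appears.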